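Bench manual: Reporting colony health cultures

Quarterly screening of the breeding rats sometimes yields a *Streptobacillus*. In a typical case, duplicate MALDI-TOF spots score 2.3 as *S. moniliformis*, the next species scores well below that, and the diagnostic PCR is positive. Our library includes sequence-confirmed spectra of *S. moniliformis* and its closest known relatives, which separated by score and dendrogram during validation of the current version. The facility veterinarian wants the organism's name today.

A hasty downgrade to "*Streptobacillus* sp." would withhold a name that these data support. That precaution applies when a library lacks close relatives, so that a sister species can exceed 2.0 as *S. moniliformis* and also pass the PCR. Here those relatives compete for the match and are known to separate.

1. Confirm that the calibration and controls passed and the culture is pure, because poor or mixed spectra can mislead any library.

2. Check that the run used the version named in the validation record. Laboratories have had mixed results with close relatives, so our own record is the evidence to rely on.

3. Read the ranked matches. Both spots should reach 2.0 for the same species, clearly ahead of the next, as they do in this example.

4. Log the PCR as supporting evidence. Related species can share primer sites, so the name rests on the validated spectral match.

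5. Report *S. moniliformis* to the veterinarian today. Sequencing is unnecessary because the library already makes the distinction that it would provide.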